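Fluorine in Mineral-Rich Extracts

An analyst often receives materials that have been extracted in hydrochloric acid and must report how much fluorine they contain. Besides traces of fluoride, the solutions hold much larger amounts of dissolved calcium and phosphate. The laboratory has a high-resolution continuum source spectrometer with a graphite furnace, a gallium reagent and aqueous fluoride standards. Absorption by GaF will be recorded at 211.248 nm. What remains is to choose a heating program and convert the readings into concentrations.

The governing rule is to vaporize only as hot as efficient GaF formation requires. Refractory calcium salts seem to call for more heat, but extra heat activates interferences. Calcium that is harmless at 1300 °C can lower recovery by roughly 20% at 1600 °C, probably because calcium atoms then compete for fluorine as CaF. Phosphate gives an overlapping spectrum whose positive bias grows with temperature. Aqueous standards correct neither error.

1. On a zirconium-coated platform, pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. Cool, then inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate.
2. Pyrolyze near 500 °C, since much fluorine escapes above 700 °C.
3. Scan vaporization from 1000 to 1600 °C with standards and extracts. The signal climbs steeply to about 1200 °C and then declines slowly. Work just above the maximum, typically at 1300 °C, and verify recovery with and without each expected interferent.
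4. Examine the spectra. A gallium line near 211.20 nm confirms excess reagent, while dense structure suggests phosphate. Least-squares correction needs a phosphate reference free of fluorine.
5. Dilute toward 0.1 mg/L fluoride, which also eases suppression by hydrochloric acid. The gallium blank limits useful dilution. Repeat blanks to reveal carryover.
6. Unless the matrix is diluted many thousandfold, add 0.1 mg/L fluoride to a second portion at equal dilution, staying below about 0.4 mg/L. Calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample) from integrated absorbances, and apply the dilution factor. Addition cannot remove overlap, so persistent phosphate structure requires further dilution.
7. Compare with a fluoride electrode after identical extraction, expecting agreement only if the extracted fluorine is fluoride.

The interference sizes are approximate and thinly supported. Recheck recovery for heavier calcium loads, other modifiers, solids or slurries. These temperatures do not apply when CaF is the measured molecule.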